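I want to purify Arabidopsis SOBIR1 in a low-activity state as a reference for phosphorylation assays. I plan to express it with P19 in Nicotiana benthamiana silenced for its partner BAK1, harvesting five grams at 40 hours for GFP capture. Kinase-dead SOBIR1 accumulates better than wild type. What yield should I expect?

You are removing a protein in order to switch off just one thing that it does, and whatever else relies on it may go too. In immune cells, depleting Sec22b to close one transport route can also nearly erase a separate class of endosomes, possibly through misrouting.

Here the extra loss is the material you want. Expect less SOBIR1 than from control plants, possibly too little to assay. Inactivating its kinase raises its abundance, but silencing BAK1 lowers it, perhaps by depriving it of support. A weak phosphate signal could then look like low activity when it reflects low yield.

Try unsilenced plants co-expressing dominant-negative BAK1 D416N or C408Y, with wild-type BAK1 for comparison. Check recovery from equal total protein, and accept a preparation only if its Pro-Q phosphostain is reduced per unit of Sypro-stained receptor.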